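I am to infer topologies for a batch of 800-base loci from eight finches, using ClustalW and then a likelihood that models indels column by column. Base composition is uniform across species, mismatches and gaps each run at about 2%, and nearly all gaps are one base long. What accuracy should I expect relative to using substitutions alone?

Compositional bias could group unrelated birds, but these all have the same base frequencies. More relevant is that one program's guesses become another's evidence. That hurts when the guesses introduce more error than the extra evidence repays. ClustalW merges unrelated bases into columns, for which the indel model invents histories. Even at 94% identity, this can leave its topologies slightly worse than those from treating gaps as missing, although its branch score stays better.

The losses, however, tend to come where substitutions outnumber gaps. Mine are very scarce, and gaps are just as common. About 2% of each is where the indel model can keep a narrow lead after ClustalW.

I'll run it as planned. I expect perhaps 5% more correct topologies across the batch, though so small a margin is uncertain and promises little for any one locus.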